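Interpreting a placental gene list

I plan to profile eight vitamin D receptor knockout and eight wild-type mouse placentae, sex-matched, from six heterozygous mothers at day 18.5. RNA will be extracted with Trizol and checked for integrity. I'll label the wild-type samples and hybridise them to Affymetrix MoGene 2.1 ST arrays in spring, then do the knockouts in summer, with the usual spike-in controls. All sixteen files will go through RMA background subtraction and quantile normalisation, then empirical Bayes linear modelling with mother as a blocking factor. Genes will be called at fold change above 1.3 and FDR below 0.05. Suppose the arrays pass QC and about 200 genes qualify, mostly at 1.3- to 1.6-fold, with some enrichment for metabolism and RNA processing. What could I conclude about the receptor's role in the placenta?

Let's start with what an array responds to: the amount of labelled target that sticks to each probe. That depends on transcript abundance, but also on reagent lot, labelling efficiency, washing, scanner state and RNA storage time. All our wild types get the spring conditions and all our knockouts get the summer ones, so genotype and batch are the same variable.

Could we correct for that? Quantile normalisation matches overall distributions but leaves probe-specific shifts, and spike-ins monitor only a few sequences. Blocking on mother doesn't help, because littermates of different genotypes still fall in different batches. Batch-correction software would remove the genotype effect too.

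Now imagine the receptor does nothing. Two batches run months apart could readily give us 200 genes at 1.3- to 1.6-fold, with clean QC and a low FDR. Even the enrichment could appear, since related genes often share abundance and sequence properties.

So we could conclude nothing secure about the receptor from this list, although some hits might be real. We should label and hybridise all sixteen together, or balance genotype and sex across batches with littermates kept together, and balance the extractions too. If the arrays were already run, we would need to remeasure both genotypes side by side.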